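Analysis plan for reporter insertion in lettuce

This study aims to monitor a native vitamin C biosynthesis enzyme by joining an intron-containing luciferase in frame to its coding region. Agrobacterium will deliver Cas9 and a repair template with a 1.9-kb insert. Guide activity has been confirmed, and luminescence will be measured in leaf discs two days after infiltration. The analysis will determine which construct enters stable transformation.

The primary comparison will include three matched donors, each releasable by flanking guide sites: promoterless, U6 reading forward from outside the left arm, and U6 reading backward from outside the right arm. Both placements are required because one can be inert while the other improves knock-in severalfold. Nuclease and guides will be held constant.

Within each of at least three independent experiments, activity will be divided by that of the promoterless donor. The two U6 ratios will be reported separately and never pooled. A ratio near one will count against that configuration alone. Until both are available, we will neither change promoter class nor adopt the promoterless donor, which risks producing no stable events.

The best donor will advance. Regeneration will cover ln(0.05)/ln(1−p) plants, giving a 95% chance of an event at assumed frequency p. Confirmation will require both junction sequences from outside the arms, full-length insertion and segregation in progeny.

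Evidence on placement is sparse and may not transfer to lettuce. No gain will be attributed to transcription without an inactive-promoter control.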